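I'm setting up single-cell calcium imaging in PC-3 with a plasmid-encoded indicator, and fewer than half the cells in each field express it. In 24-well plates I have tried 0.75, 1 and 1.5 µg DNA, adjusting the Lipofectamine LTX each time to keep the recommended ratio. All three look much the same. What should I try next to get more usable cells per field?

Testing doses near the standard amount at a constant ratio is normal practice, but all of them may lie beyond the optimum for PC-3. These cells admit DNA easily and mount an interferon response to it, which probably dampens expression. You may get considerably more expressing cells near 0.1 µg.

Plate 50,000 cells per well and fix LTX at 2.75 µL. Vary only the plasmid, using three wells each at 1, 0.5, 0.25, 0.1 and 0.05 µg. Let the ratio climb as the DNA falls. Do not make up the missing mass with empty vector, because the cells can sense that as well.

On each of the next two days, score the expressing fraction, indicator brightness and number of live cells. Settle on the least DNA that keeps the fraction at its best while giving enough signal to record.

The benefit is not established for every construct, and the immune explanation remains unproven. Your series will check the benefit, while IFNL1 RT-qPCR against a lipid-only control will show whether the response eases.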